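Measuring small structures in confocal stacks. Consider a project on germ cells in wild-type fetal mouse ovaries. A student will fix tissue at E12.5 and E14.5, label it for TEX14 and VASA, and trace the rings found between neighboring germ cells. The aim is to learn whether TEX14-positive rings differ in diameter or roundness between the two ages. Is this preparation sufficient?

The choice of marker matters at these ages when ring numbers are used to describe connectivity. TEX14 appears on approximately half of RacGAP rings at E12.5 and approximately 90% at E14.5. Its count per germ cell consequently increases, although the RacGAP count does not. Because RacGAP-only rings might be either young bridges or midbodies from recent divisions, a project on bridge abundance would need to report both markers.

This student, however, is asking about the dimensions of TEX14-positive rings. A ring without TEX14 falls outside the population being described, so omitting it loses nothing the question requires. No estimate of total bridge number enters the calculation, and the identity of the unlabeled rings has no bearing on the answer.

The planned preparation is therefore sufficient. The student should image both ages with the same settings, choose rings seen face-on, and trace them using a consistent rule for boundaries and partial labeling. The measurements can then be summarized for each ovary, compared between ages, and reported as the size and shape of TEX14-positive rings.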